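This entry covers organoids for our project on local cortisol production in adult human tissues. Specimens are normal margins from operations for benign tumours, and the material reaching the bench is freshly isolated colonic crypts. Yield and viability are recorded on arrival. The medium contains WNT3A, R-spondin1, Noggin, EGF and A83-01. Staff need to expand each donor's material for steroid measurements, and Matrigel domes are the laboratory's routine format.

1. Embed the crypts in cold Matrigel as usual. Matrix-free suspension is preferred for adult adrenocortical cells, which rely on self-assembly and are mostly lost when passaged from domes. Colonic crypts contain stem cells that can each build an organoid in gel, so that concern does not apply.
2. Set the domes at 37°C for about 15 minutes before adding medium, so that they stay intact.
3. Feed every two to three days to replenish growth factors.
4. Fragment and re-embed roughly weekly, because the self-renewing cells need room to keep expanding.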